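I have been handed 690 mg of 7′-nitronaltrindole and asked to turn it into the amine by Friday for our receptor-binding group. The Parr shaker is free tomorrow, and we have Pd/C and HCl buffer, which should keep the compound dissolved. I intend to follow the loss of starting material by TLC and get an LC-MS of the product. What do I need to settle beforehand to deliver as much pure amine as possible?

Most people would reach for Pd/C at 50 psi in that buffer, but with this compound those conditions give a monochlorinated byproduct of the amine. I would lose product, and watching the nitro spot disappear would not warn me. The chlorine probably comes from the HCl, though its position, the mechanism and the amount formed are unsettled.

Raney nickel with hydrazine gives clean amine in good yield without a column, and it is quicker and cheaper. I need to dissolve my 690 mg in 30 mL of ethanol, add 2 teaspoons of wet Raney nickel in portions, and drip in 561 μL of hydrazine (7.7 equivalents). It then stirs for 1 hour at room temperature under nitrogen, vented, before I filter. Hydrazine is toxic and the nickel is pyrophoric, so I must use the hood and keep the cake wet.

My fallback would be the free base over Pd/C in acetic acid. That should avoid chlorination, but I would have to check the crude for a separate peak with a 3:1 pair at m/z 464/466. We stock both nickel and hydrazine, so I will use them tomorrow.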